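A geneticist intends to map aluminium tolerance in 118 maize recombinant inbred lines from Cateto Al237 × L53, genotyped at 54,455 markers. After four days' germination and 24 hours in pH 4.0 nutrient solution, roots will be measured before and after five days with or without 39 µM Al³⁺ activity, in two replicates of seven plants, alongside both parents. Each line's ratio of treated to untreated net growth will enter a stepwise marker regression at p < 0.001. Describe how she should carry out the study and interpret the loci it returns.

If I imagine her reporting a false tolerance locus despite well-behaved parents, my first suspect is root vigour, because untreated growth is the ratio's denominator. But a line that grows twice as fast in both solutions has the same ratio, and using net growth removes starting length. Vigour would have to alter proportional inhibition substantially, or control growth be small enough to make ratios unstable. Five days of maize root growth should give a solid denominator, so I doubt this will dominate. Mapping untreated growth separately will flag any exceptions.

My other suspect is chance, which the parents cannot reveal. The 54,455 markers are heavily linked, so I would not expect 54 independent false hits. Still, p < 0.001 could admit roughly one false locus across the genome. That matters for marginal peaks, but hardly for strong ones.

I would go ahead, keeping solutions aerated at pH 4.0 with the intended aluminium activity, and distributing lines and parents across tanks. She should calculate final minus initial length, divide treated by untreated means within each replicate, and confirm that Cateto outperforms L53. She should then run the regression, merge linked markers into intervals and use permutations to identify those with genome-wide support. Well-supported loci can be read as aluminium tolerance QTL, with most favourable alleles probably coming from Cateto. Marginal ones remain provisional, effect sizes will tend to be inflated with 118 lines, and genes within the intervals are candidates awaiting validation.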